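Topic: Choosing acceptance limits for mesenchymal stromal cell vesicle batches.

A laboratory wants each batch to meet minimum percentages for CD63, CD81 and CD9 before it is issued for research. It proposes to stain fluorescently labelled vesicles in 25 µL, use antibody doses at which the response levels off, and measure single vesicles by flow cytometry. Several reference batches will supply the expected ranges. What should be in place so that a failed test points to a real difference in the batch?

First action: Compare 25 and 100 µL staining for every antibody before setting any limit.

Reason: A response that levels off does not prove that staining is complete. In vesicles from one or more melanoma lines, an anti-CD63 used at 10 µg/mL on 1 × 10^7 vesicles detects about a quarter as many positives in the smaller volume. Twice the concentration gives no significant recovery. CD81 and CD9 hold steady, so good results for those markers cannot vouch for CD63.

This has not been established for stromal cell vesicles. If it does occur, limits could be set far too low. Batches could also pass or fail according to their concentration, since in the melanoma case adding fewer vesicles to 25 µL raises the CD63 percentage.

Procedure:

1. Count the labelled vesicles in a reference batch on the cytometer. Do not substitute a total particle count, which includes unlabelled material.

2. Dispense 1 × 10^7 labelled vesicles per tube, aiming for three tubes at each volume.

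3. Hold antibody concentration constant. For CD63, use 10 µg/mL, which means 250 ng in 25 µL and 1,000 ng in 100 µL. Reasonable starting concentrations for CD81 and CD9 are 5 and 2.5 µg/mL.

4. Prepare matched isotype controls at both volumes. Incubate everything for 45 minutes at room temperature before any fixative is added.

5. Apply the same wash and acquisition dilution, then compare positive percentages marker by marker.

6. Assign 100 µL to any antibody that reads higher there, and to any mixture containing it. Allow 25 µL where the results agree, at that vesicle input only.

7. Repeat the comparison whenever the clone, fluorophore or vesicle source changes.

Resolution: Write the chosen volume, input and antibody concentration into the specification, and derive the limits from reference batches stained that way. Until the comparison is done, run CD63 in 100 µL.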